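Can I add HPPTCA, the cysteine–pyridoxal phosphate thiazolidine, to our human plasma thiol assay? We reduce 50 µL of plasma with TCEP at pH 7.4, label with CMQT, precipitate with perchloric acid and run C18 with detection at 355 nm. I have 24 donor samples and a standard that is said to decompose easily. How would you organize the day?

Prepare in the morning and inject in the evening. An unstable standard makes ice and speed sound sensible, but that would leave you with little or no peak. CMQT labels HPPTCA slowly, and only after acidification, probably because acid has to open the sulfur-containing ring.

Give your reduced plasma five minutes with 10 µL of 0.1 M CMQT, add 10 µL of 3 M perchloric acid, and **let the tubes stand for five hours at room temperature**. Don't cool them, neutralize them or clean up the excess label. Then spin at 12,000 × g for ten minutes at 4 °C. The finished derivative lasts at least 48 hours, so an overnight queue is fine, and cysteine is barely affected.

Give your calibrators, pooled plasma spiked with 1–100 µM, the same wait, and subtract the unspiked peak height. Save the hurry for the unlabelled stock, which keeps for four hours at most, dark at 4 °C.

These timings are one laboratory's, so check yours by reinjecting a preparation every hour and the following day.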